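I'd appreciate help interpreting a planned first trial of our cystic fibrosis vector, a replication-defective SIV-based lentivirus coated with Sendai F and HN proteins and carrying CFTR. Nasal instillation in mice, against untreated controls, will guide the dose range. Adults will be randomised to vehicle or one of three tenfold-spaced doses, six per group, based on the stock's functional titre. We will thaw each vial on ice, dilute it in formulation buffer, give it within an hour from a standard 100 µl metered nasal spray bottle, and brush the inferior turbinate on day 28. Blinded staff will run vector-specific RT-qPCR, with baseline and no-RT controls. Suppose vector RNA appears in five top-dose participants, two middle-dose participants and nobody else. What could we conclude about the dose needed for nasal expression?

The dose on the label has to survive delivery, so I would first consider whether the spray pump could shear or adsorb this enveloped vector. Particles roughly 100 nm across experience little stress during one brief pass through a nozzle, and a concentrated, formulated stock used within an hour should lose little to surfaces. Shifting your answer by a full dose step would take about a 90% loss, which is unlikely. Titring a sprayed aliquot would document recovery.

Because the vector genome is RNA, leftover inoculum could also give a signal that passes the no-RT control. However, mucociliary clearance and degradation should remove it well before day 28, making transcription in transduced cells much the likelier source.

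You could therefore conclude that nasal expression is dose-dependent, becoming detectable in some people at the middle dose (2/6) and in most at the top dose (5/6). The dose giving detectable expression in half of recipients probably lies between those two, and the top dose is the one to take forward if tolerated. Six per group cannot fix a sharp threshold, and a negative brushing may miss sparse expression. Whether this RNA restores chloride transport needs a functional measure, such as nasal potential difference.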